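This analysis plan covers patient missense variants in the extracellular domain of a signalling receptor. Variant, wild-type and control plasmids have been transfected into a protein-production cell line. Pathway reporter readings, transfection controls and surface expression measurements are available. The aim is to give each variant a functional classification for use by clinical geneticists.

Classifying directly from these readings could label defective variants normal. Production cells can conceal signalling and surface defects, possibly through better folding, although evidence is limited and the frequency unknown. We will therefore retest every apparently normal variant in disease-relevant cells and an unrelated non-production line, using matched assays. Within each host, transfection-corrected activity will be (variant − empty vector)/(wild type − empty vector), judged against benign and pathogenic controls. Variants passing in both hosts will be called normal, those failing in both damaging, and the remainder host-dependent or indeterminate.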